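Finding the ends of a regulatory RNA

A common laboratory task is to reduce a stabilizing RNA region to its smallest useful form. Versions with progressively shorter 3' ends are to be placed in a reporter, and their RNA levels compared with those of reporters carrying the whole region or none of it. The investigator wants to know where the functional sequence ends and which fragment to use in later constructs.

The usual instinct is to stop after several inactive truncations and declare the missing RNA essential. Yet in at least one retroviral stability element, consecutive 3' cuts reduce activity and deeper ones restore it. Allow for this elsewhere by testing two or three further cuts in replicate, including one that removes the whole adjacent predicted structure. The shortest active construct sets the boundary.

A core defined this way can fail in another position. Use it where it was mapped, and transfer the element with its flanks until shorter versions have been retested there.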